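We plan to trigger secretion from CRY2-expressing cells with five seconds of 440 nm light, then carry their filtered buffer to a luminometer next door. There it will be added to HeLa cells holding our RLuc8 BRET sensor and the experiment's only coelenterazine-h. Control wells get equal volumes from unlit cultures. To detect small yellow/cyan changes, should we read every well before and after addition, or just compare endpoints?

Most people would ask about diluting the substrate, but your controls receive the same volume. A subtler issue is pairing an optical stimulus with an optical reporter, since a stimulus that acts on the reporting chemistry can counterfeit a response. Direct 440 nm illumination can dim RLuc8/coelenterazine-h and inflate the ratio for up to about two minutes, so experiments in a single dish favour 100 ms at 490 nm.

That effect requires light to reach the reporter. Both your enzyme and your substrate are in another room during the pulse, so neither is exposed.

Keep your illumination and take the before-and-after readings, which account for starting differences between wells. Subtract each well's baseline ratio, then compare the changes produced by buffer from lit and unlit cultures.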